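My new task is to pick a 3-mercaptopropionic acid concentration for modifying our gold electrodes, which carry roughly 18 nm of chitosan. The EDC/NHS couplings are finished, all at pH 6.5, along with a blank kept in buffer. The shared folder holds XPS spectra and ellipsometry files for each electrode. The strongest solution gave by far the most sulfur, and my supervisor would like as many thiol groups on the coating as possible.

Before ranking anything, I need to know whether the coating is still there. Surplus thiol seems able to push thin chitosan off gold and bind in its place, which would also raise sulfur. I will compare dry thicknesses with the blank and follow Au 4f across the series. Thinning with rising gold rules a condition out even without gold thiolate at 162 eV, since that peak shows up later. Any thiolate rules it out too. Among intact electrodes, I will choose the lowest concentration where total sulfur times the 164 eV fraction levels off.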